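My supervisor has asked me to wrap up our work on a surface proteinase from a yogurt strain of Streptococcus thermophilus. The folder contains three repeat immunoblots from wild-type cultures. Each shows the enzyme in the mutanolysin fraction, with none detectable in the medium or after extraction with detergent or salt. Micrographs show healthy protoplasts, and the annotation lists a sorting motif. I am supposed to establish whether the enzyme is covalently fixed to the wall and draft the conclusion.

I should start by asking what these blots would look like if there were no bond. They could look just the same. Some non-covalent contacts survive both detergent and salt, and mutanolysin would release a trapped enzyme along with an attached one. Repeating the blot cannot separate those explanations, and the protoplast pictures only reassure me about lysis.

The missing piece is a comparison with cells that cannot make the attachment. I will alter the sorting motif, or else remove all sortases after searching the genome for any beyond the housekeeping one. I also need a proteinase deletion to be sure the antibody recognizes the right thing.

From each culture I will keep the medium and prepare four cell aliquots. One gets only buffer. One gets 0.5% SDS for 90 minutes at 25 °C. One gets 1 M LiCl for an hour at 42 °C, since salt can remove what detergent leaves. The last gets mutanolysin in 0.5 M sucrose with protease inhibitors.

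Every lane must represent the same optical density multiplied by culture volume, so 2 mL at an optical density of 0.5 matches 1 mL at 1.0. I will also probe a known non-covalent wall protein, because empty wash lanes mean little unless the washes work.

Then I will compare all five fractions between strains. Extra enzyme in the mutant's medium or washes would let me report motif-dependent or sortase-dependent anchoring. The digest band does not have to vanish. Identical patterns would leave me undecided, and I would move to SDS-boiled purified walls or mass spectrometry of the peptide joined to peptidoglycan. Only the latter would reveal the bond directly.

Until then, my draft will say that the proteinase is tightly associated with the wall, which fits sortase anchoring without excluding strong non-covalent binding.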